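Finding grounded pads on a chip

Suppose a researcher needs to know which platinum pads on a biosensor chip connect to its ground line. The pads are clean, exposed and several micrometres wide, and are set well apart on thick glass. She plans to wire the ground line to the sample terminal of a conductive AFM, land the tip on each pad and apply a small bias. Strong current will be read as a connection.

This reading is sound. Conductive AFM needs more care when the tip rests on a small particle above a conductive substrate and the question is whether that particle conducts. Some instruments then give similar readings for insulators and conductors at tip heights under about 20 nm, far outside tunnelling range. The limit is much lower in some laboratories than in others, so anyone doing such work should check an insulator of matching height, log tip heights, and trust only those at which insulating and conducting references part company.

Here the tip lands directly on the metal, as intended. No intervening particle is being judged, and the path from pad to ground is the very thing under test. A series of reference particles would add nothing.

The ordinary precautions are enough. Limit the current, use a steady contact force, and touch a known grounded pad at the beginning and end so that a worn tip is not mistaken for a broken track. Then mark each pad that passes strong, repeatable current as connected to ground.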